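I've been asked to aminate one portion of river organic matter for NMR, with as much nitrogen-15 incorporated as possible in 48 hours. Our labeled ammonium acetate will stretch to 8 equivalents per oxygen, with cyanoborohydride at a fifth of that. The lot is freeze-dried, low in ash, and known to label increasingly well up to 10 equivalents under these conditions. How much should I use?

My instinct is to use everything, which is just the sort of choice that backfires when a process has a peak. River material does have one: for unexplained reasons, 50/10 ammonium/hydride equivalents gives about half the nitrogen-containing signal of 10/2.

But losing yield that way requires a dose beyond the peak, and I don't have one. My whole supply falls within the range where this lot is still improving, so holding back would only cost label.

I'll use all 8 equivalents in anhydrous methanol under argon, add 1.6 of cyanoborohydride after 30 minutes, and stir for 48 hours. Then I'll evaporate, acidify in the hood and extract as usual.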